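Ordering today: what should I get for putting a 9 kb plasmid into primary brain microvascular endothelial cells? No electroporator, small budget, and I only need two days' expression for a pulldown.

Get the smallest pack of Lipofectamine 3000, which includes P3000, plus Opti-MEM. Lipofectamine LTX with PLUS is a good substitute if a neighbour has some. Add a small vial of MRT67307, a TBK1/IKKε inhibitor that can raise expression by damping the response to foreign DNA.

Per six-well, start with 500 ng endotoxin-free DNA, 1 µl P3000 and 3.75 µl lipid, on early-passage cells at about 80% confluence, without heparin or antibiotics. Add 5 µM inhibitor just before the complexes and again at the four-hour medium change. Wash it out at 24 hours and harvest at 48. Skip it if your bait acts in inflammation, autophagy or metabolism.

With 9 kb, you may get only 10% positive or fewer, and the inhibitor's benefit is uncertain in brain endothelium, so blot wells with and without it before scaling up. Plan on one or two 10 cm dishes per pulldown.

If the yield is too low, make the bait in HEK293T cells and incubate the loaded beads with endothelial lysate. If it must be expressed in the endothelial cells, borrow a nucleofector.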